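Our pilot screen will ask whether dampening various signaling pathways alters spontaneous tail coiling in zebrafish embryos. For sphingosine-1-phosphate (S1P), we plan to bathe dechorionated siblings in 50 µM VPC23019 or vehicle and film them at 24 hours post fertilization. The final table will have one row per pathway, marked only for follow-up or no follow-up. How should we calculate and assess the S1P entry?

An antagonist's selectivity depends on concentration, receptor sequence and exposure, so a drug phenotype does not by itself identify a receptor. In zebrafish embryos bathed at 50–100 µM, S1P antagonists can depart from their mammalian labels, which matters when an effect is credited to one subtype. Our table names only pathways. VPC23019 at 50 µM appears to act against S1pr1, S1pr2, S1pr3a and S1pr5a in overexpression rescue, making it a suitable first choice for broad blockade. An ordinary comparison with vehicle will serve, and no receptor panel is needed.

1. We will divide each clutch randomly between treatments, with equal solvent, medium volume and temperature. Several independent clutches will provide replication.
2. We will film all wells for the same duration after the same settling period. Treatment order will alternate, because coiling frequency changes with age.
3. A scorer unaware of treatment will count coils and divide by the minutes recorded for each embryo.
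4. We will tabulate deaths, malformations and developmental delay by treatment. Dead embryos will be excluded from the rates, and any general sickness will be noted beside the result because it can also alter movement.
5. We will average embryos within wells and wells within each clutch and treatment. Each clutch will contribute one difference, calculated as its treated rate minus its vehicle rate.
6. We will report the mean difference with its 95% confidence interval, mean ± t × s/√n. Here s is the standard deviation of the differences, n is the number of clutches, and t is the critical value for n − 1 degrees of freedom.

The entry will state the compound and dose. If the interval excludes zero and the treated embryos are otherwise healthy and at the same stage as controls, we will mark S1P signaling for follow-up.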